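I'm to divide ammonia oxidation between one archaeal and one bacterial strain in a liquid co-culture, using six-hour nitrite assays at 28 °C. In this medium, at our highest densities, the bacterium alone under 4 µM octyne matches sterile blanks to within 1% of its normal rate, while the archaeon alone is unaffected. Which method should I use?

Octyne subtraction is simplest, but it counts an inhibited population as silent, and leftover activity would be booked to its neighbour. I'm reminded of mouse livers scarred by a toxin whose receptor is supposedly blocked, possibly because the genetic block leaks. In sediment, bacteria escaping octyne can similarly inflate the archaeal share.

For that to happen here, my bacterium would have to keep working appreciably. But under these very conditions it is indistinguishable from having no cells at all.

I'll run matched bottles with and without 4 µM octyne, take the inhibited nitrite slope as archaeal, and assign the difference to the bacterium.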